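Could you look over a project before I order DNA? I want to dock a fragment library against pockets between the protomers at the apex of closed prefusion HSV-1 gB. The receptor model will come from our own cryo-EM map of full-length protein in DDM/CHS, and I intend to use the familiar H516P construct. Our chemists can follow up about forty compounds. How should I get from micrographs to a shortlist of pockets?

Change the DNA order first. In full-length, detergent-solubilized gB, H516P traps an open, primed trimer with a cracked apex, so you would be choosing compounds against the wrong interfaces. N511P does the same.

Order wild type, which is already about three-quarters or more closed and preserves the native detail that docking needs. Express residues 31–904 with a signal peptide and an N-terminal 3×FLAG tag in Expi293F cells, leaving the tethering helix around residues 90–105 untouched. Extract in 1% DDM/CHS at pH 8.0 for 2 hours at 4°C.

Expect roughly a tenth of the particles to be postfusion and another tenth open. Discard the former, then subclassify the prefusion-like particles in 3D and compare each class with the closed and open wild-type models. Keep those with a sealed apex and straight, tightly bundled central helices.

The S392C/A527C disulfide would give you a uniformly closed sample, but it distorts the loop carrying residue 392, which is unhelpful in a pocket search. Refine the closed wild-type class, build your model into it, and rank the pockets from those coordinates.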